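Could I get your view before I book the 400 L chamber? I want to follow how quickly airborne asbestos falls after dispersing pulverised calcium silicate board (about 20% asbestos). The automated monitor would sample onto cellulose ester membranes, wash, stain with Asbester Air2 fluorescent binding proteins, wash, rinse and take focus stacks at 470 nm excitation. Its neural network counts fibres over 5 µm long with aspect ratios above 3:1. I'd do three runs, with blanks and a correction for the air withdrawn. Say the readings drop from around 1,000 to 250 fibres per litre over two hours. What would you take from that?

Going from 1,000 to 250 fibres per litre is two halvings in two hours. You've corrected for the air withdrawn, so dilution from sampling is already accounted for, and the blanks cover background.

My first question is whether the counts really represent asbestos, since roughly 80% of the board is something else and calcium silicate can yield elongated fragments. To mislead you, those would have to take up the stain, meet the size criteria, make up much of the count and clear at a different rate. The binding proteins are there to pick asbestos out of that kind of dust, so shape alone won't get a particle counted. Some cross-staining could shift the absolute concentration, but it is unlikely to manufacture a fourfold fall.

Is the speed physically sensible? A 400 L chamber is roughly 0.7 m tall if it is near cubic. With mixed air, this loss corresponds to settling at roughly 0.5 m per hour, which fits an aerodynamic diameter of around 2 µm. That is reasonable for fibres and small bundles from crushed board, with deposition on the walls contributing too.

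I'd book the chamber. If the three runs agree, I'd conclude that countable airborne asbestos fell by about 75% in two hours as fibres deposited. That is an average loss rate of about 0.7 per hour, or a half-life of about one hour under your chamber's conditions.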